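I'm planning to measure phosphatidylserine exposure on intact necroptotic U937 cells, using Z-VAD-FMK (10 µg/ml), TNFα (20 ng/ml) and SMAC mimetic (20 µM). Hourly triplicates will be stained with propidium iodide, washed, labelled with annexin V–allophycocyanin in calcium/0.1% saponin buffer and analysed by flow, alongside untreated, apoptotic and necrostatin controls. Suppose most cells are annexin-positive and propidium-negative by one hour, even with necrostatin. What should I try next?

The pattern suggests annexin is reaching inner-leaflet phosphatidylserine. An intact nuclear envelope wouldn't explain the missing propidium signal, because the dye passes through nuclear pores. Your staining order does explain it: intact cells exclude propidium, you wash it away, and then 0.1% saponin permeabilises them for annexin. Even healthy cells will become annexin-positive and propidium-negative, which is why necrostatin makes no difference. Your untreated control should look the same.

Repeat without saponin, staining unfixed cells with annexin and propidium together in binding buffer containing about 2.5 mM calcium, and acquire promptly. Untreated cells should then be mostly double-negative, and genuine necroptotic exposure will appear as an annexin-positive, propidium-negative population that necrostatin suppresses.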